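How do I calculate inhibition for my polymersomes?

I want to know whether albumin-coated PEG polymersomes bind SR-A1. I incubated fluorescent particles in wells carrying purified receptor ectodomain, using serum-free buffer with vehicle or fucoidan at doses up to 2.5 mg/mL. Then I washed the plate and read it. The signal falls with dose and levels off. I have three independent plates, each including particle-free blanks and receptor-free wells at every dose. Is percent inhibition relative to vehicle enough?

Yes, the ordinary calculation suits your experiment.

The time to be wary is when fucoidan is used on living macrophages. In serum-free RAW 264.7 cells, a saturating dose can make the cells take up more protein-free polymersomes. That extra uptake can obscure receptor blockade, so the response of coated particles has to be compared with that of bare ones. Your wells contain purified receptor. With no cells to take anything up, that enhancement cannot occur, and vehicle is the proper reference.

1. Inspect the particle-free blanks to make sure that fucoidan adds no appreciable fluorescence, and confirm that your readings lie within the instrument's linear range.
2. At each dose, subtract the signal in receptor-free wells from the signal in receptor wells. This removes the contribution of particles sticking to the plate. Call the difference B.
3. Within each plate, calculate percent inhibition = 100 × (1 − B with fucoidan / B with vehicle).
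4. Plot inhibition against log concentration and fit a four-parameter logistic curve for each plate. Check that your doses define both plateaus.
5. Report maximum inhibition and the half-maximal concentration, with their variation across plates. Treat the plates as your independent replicates, averaging duplicate wells within them.
6. State the particle concentration, receptor loading and incubation time, because the half-maximal concentration depends on assay conditions and is not a binding constant.

A signal well above the receptor-free wells that falls to a plateau with fucoidan means what it appears to mean: your coated particles bind SR-A1, and fucoidan inhibits that binding. Word the conclusion in terms of binding, since that is what the plate measures, and proceed with the data in hand.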